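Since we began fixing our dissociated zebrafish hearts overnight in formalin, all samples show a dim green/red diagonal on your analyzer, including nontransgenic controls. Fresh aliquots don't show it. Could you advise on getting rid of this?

That diagonal is formalin-induced autofluorescence, which is broad enough to appear in both channels. Shorter, gentler fixation is the best remedy, and I would try these options in order:

1. Run the cells fresh when you can, kept on ice with a viability dye.
2. If you need to wait overnight, fix in 1 to 2% methanol-free formaldehyde in PBS for 15 to 20 minutes on ice. Wash twice, then store in PBS with 1% BSA at 4 °C in the dark. Standard 10% formalin is about 4% formaldehyde and usually contains methanol, so it can also weaken fluorescent proteins. Add a fixable viability dye before fixing.
3. If background persists, try quenching with 100 mM glycine for 10 minutes after fixation, though the gain may be modest.
4. If long fixation is unavoidable, permeabilize and detect your reporter with an antibody in the far red, such as Alexa Fluor 647, where background is lower.

To confirm, split a transgenic and a nontransgenic preparation into fresh, briefly fixed and overnight aliquots, and compare their separation at identical settings.

For samples already fixed, washing won't remove the signal. Plot green against red and draw gates around the cells lying off the diagonal, using an identically fixed nontransgenic control. Don't increase compensation to flatten it, as that distorts the real positives.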